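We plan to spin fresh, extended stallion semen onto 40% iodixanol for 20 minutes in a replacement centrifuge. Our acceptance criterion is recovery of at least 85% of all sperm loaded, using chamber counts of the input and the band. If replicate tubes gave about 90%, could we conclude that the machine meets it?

A count from one band lumps together every kind of cell that stops there, which matters if the total is credited to just one kind. Dead and DNA-fragmented sperm will float on your 40% cushion beside intact ones. Calling them all good would overstate quality, and selecting intact cells would take a 30% loading layer between 40% and 20%, harvested at its upper boundary.

Your criterion, though, concerns all sperm loaded. A dead sperm belongs in both counts, so its presence cannot falsify the answer. Keep the single cushion, multiply band volume by concentration, and divide by the number loaded. At about 90%, you can accept the centrifuge.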